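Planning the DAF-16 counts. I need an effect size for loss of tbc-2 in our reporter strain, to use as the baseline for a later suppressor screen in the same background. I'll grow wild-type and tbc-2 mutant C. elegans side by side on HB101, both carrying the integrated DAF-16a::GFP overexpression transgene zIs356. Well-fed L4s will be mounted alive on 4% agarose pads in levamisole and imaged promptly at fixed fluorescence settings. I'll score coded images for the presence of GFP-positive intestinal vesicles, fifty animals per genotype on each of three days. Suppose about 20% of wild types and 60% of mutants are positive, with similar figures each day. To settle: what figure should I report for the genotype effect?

Scoring each animal as positive or negative gives a proportion per genotype, so the effect is the contrast between those proportions. zIs356 overexpresses DAF-16a, which could make vesicles more frequent than with the endogenous protein. That would matter for an estimate of native DAF-16 behaviour, but both genotypes carry the same integrated transgene and the screen will use it too. The effect in this reporter background is exactly the one I need.

I'll report an increase of 40 percentage points in vesicle-positive animals, from 20% in wild type (about 30/150) to 60% in tbc-2 mutants (about 90/150), which is a threefold rise. Rough binomial 95% intervals are 30–50 points for the difference and 2.1–4.2 for the ratio. The days agree, so pooling is reasonable, and I'll show the three daily pairs alongside, labelled as well-fed zIs356 L4s on HB101.

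For the screen, 60% positive is the unsuppressed baseline, and full suppression should bring that down to about 20%.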